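Nitrate treatments of legumes are meant to reveal how strongly nitrate shuts down genes in root nodules. Routine growth solution, however, often contains a little nitrate, enough to lower transcripts for the nodule's oxygen carrier. Controls raised on it make the response look smaller.

Tests of self-reactive T cells similarly compare dendritic cells fed a protein with unfed ones. The unfed cells can already provoke a response, probably by presenting their own copy, so a real reactivity is missed. In both cases, the baseline may have had an uncounted dose.

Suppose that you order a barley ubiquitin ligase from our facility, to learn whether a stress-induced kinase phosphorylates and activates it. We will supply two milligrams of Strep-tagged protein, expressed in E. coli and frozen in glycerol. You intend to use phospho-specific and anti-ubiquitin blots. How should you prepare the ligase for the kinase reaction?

Here the uncounted dose would come during expression. A ligase can reach you already phosphorylated and active, probably because of the host's Ser/Thr kinases. We can't say how often, but it could make your kinase look weak or needless. Nitrate can be left out of a recipe, whereas this phosphate has to be taken off.

Unless intact mass spectrometry shows unmodified protein, dialyze into 20 mM MOPS pH 7.5 with 1 mM DTT and set some aside. Incubate with lambda phosphatase in its buffer, with 1 mM MnCl₂, for two hours at 30°C, keeping a mock in parallel. Repurify, then add active or dead kinase and 0.2 mM ATP in kinase buffer for one hour. Compare as-supplied, mock, dephosphorylated and rephosphorylated ligase, normalizing phospho-signal to the tag and assaying equal amounts for activity.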